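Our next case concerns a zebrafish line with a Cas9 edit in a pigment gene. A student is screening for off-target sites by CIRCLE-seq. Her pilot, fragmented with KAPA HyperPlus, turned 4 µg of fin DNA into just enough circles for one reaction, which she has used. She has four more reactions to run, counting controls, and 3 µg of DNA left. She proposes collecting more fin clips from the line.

She should go ahead. You would question that request if her estimate rested on sonication, because switching to enzymatic fragmentation can recover enough extra circles to spare the animals. But look at her kit: she already fragments enzymatically. Getting 250 ng from 4 µg is about 6% recovery, which is good for this assay. Four reactions need 1,000 ng of circles, and dividing by her recovery gives 16 µg of input. She is simply 13 µg short. She should collect that much, with a margin, and keep her preparation unchanged.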